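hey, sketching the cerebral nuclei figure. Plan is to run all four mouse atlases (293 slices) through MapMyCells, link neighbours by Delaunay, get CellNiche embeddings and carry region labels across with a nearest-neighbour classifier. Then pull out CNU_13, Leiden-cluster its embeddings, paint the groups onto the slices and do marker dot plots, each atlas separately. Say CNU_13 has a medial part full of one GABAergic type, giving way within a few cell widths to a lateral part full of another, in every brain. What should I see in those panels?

Let's draw CNU_13 with one GABAergic type on the medial side and the other on the lateral side. Delaunay gives each cell about six neighbours, and the embedding summarises that local company. Nearly every medial cell sees one mixture and nearly every lateral cell sees another, so we get two well-separated clouds for Leiden to work on.

Could neighbourhood averaging blur the split? Cells within a hop or two of the border see both types, which gives us a seam of intermediate embeddings, roughly tens of micrometres to a hundred across. To erase the pattern, that seam would have to be about as wide as the parts themselves, which is likely only in slices grazing the region's edge. Leiden might give the seam its own colour, or subdivide either side at high resolution, but the main division would survive. A seam group would show both marker sets because it mixes the two types, so we wouldn't call it a new cell type.

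Could differences between atlases drive the groups instead? We cluster each atlas separately, so those differences can't define the clusters. They do mean that cluster numbers are arbitrary and the available genes may differ, so we match colours by position and cell composition.

So we should see a medial domain and a lateral domain meeting at a fairly crisp border, recurring through the slices that contain both parts in all four atlases, and mirrored wherever both hemispheres are present. In the dot plots, the medial group or groups should have large, strong dots for the first type's markers, and the lateral ones for the second's. General GABAergic genes such as Gad1 and Gad2, where measured, should appear on both sides. The fractions expressing each marker will fall short of 100%, since these neighbourhood groups also contain glia and other neurons.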